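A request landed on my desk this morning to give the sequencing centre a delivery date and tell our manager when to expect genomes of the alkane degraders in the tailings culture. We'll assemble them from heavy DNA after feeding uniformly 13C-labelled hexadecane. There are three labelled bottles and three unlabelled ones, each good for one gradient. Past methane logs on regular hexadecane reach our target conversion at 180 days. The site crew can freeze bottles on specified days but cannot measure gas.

Heavy DNA accumulates only as the degraders grow on labelled alkane, so my delivery date depends on how fast the labelled bottles go. Our logs describe only unlabelled growth. I'm tempted to add a few percent for the isotope effect, but fully labelled hexadecane can put a methanogenic culture back a month or two. Freezing everything at 180 days could leave too little heavy DNA to assemble.

With no gas readings, I need a spread. I'll request controls at 0.9, 1 and 1.15 times 180, which gives days 162, 180 and 207. The labelled bottles need a later, broader window, so factors of 1.05, 1.4 and 1.7 give days 189, 252 and 306.

I'll assay leftover alkane before extraction and sequence the pair closest in conversion, preferably short of the plateau to limit cross-feeding. Only genomes enriched in heavy fractions against that control will count as candidates.

So I'll quote day 306 plus processing for delivery, add sequencing and assembly time for our manager, and hold incubator space through day 360. The delay rests on little evidence, and my first labelled bottle will help show whether we have it.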